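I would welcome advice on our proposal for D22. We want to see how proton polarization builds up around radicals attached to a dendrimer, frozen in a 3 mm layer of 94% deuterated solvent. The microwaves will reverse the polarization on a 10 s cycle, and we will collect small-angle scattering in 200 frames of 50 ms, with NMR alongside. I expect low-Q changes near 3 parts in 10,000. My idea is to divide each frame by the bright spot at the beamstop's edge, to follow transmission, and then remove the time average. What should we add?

Above all, drop that division and book time for a cycled blank. D22's detector makes leaked spots oscillate by almost 0.1%, and dividing would stamp this on every Q. For your sample, the real transmission change is ΔT/T ≈ 0.1ΔP, with ΔP the bulk polarization change from NMR. A spot can vary tens of times more, so it must pass that comparison before serving as a monitor.

Even undivided data can carry a low-Q background rivalling your signal, probably spread along the wires. Removing the time average leaves it there.

1. Adjust the beamstop to minimize leakage.
2. Measure matched solvent with the same microwave cycle, trigger, frames, geometry and beamstop, to similar precision. Confirm that it reproduces the spot's oscillation.
3. Scale both runs alike and subtract their respective cycle means to obtain Z(Q,k) for frame k.
4. Calculate C = (2/200)ΣZ cos(2πk/200) and S = (2/200)ΣZ sin(2πk/200).
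5. Subtract the solvent's C and S from the dendrimer's at each Q, which assumes a stable detector.

Fitting the background is not known to be worse, but this route is workable, so put it in the proposal.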